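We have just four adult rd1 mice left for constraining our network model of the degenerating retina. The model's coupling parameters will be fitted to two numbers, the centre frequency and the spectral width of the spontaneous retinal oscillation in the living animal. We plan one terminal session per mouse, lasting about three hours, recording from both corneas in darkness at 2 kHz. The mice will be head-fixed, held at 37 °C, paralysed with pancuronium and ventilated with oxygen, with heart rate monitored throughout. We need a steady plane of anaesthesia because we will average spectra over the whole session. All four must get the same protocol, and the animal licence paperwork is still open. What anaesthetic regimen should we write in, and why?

The model will inherit whatever the anaesthetic does to a rhythm of roughly 10 Hz, which probably arises from sodium currents and gap junctions among AII amacrine and cone bipolar cells. With four identically treated mice, a shared drug bias would look like reproducibility.

Isoflurane is the obvious choice for steadiness. However, surgical doses put roughly 0.3 mM in tissue water, enough to affect inhibitory receptors and potassium channels, and approaching the range that affects sodium channels and coupling. Those are the properties being fitted. Urethane lasts well, but needs over 10 mM and is similarly unselective.

Ketamine should anaesthetise at free concentrations around 10 µM, whereas substantial sodium channel or junctional block should need tenfold more or beyond. Its NMDA blockade should largely spare the core oscillator. Xylazine could modulate the retina, but less directly. Their weakness is that boluses fade within about forty minutes, and a resulting drift of 1 Hz would inflate the averaged width. Infusion should remove most of that cycling.

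Pancuronium is charged and should barely enter the retina, while controlled warmth and ventilation limit physiological drift. But paralysis hides withdrawal, and both pancuronium and xylazine make heart rate a poor guide to depth. The heartbeat, at perhaps 4 to 8 Hz, also puts harmonics in the measurement band.

I would write in ketamine at 100 mg/kg with xylazine at 10 mg/kg intraperitoneally, followed by continuous infusion starting near 50 and 2.5 mg/kg per hour respectively, with adjustment limits agreed with the veterinarian. My first precaution is to establish absent withdrawal on a stable infusion before paralysis, then follow depth by EEG, deepening anaesthesia at any sign of arousal. My second is to record the ECG alongside the corneal signals so that cardiac contamination can be subtracted. I am fairly confident this distorts the rhythm less than isoflurane would, though the fitted values will still describe an anaesthetised retina.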